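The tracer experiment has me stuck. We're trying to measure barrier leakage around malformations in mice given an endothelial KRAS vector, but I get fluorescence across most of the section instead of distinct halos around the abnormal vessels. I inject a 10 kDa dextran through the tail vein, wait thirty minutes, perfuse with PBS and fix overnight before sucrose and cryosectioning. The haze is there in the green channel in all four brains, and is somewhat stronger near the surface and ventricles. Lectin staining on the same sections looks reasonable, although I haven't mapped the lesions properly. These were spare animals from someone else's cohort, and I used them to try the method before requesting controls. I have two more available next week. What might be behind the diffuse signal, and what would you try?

My best bet is that the dextran has spread, in life or during processing, although without a tracer-free brain you can't exclude autofluorescence. I'd consider these causes in order:

1. The tracer wasn't fixed in place. Ordinary FITC-dextran isn't retained by PFA, so it moves during fixation, sucrose and staining. Check the vial, use a lysine-fixable version, and perfuse with fixative.

2. The tracer is too small for a thirty-minute wait. At 10 kDa, halos can merge, and entry through the choroid plexus and meninges could explain the brighter ventricles and surface. Use 70 kDa and a shorter circulation.

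3. The haze is autofluorescence, which is strong in green after overnight fixation and often worse at edges. Switch to a red dye and fix for less time.

4. The leak really is widespread, because there are many small lesions. Map them with your lectin, and ask the owner about vector dose and route.

Before using either mouse, borrow a similarly fixed brain that never received dextran and image it at identical settings. The same haze means autofluorescence. Also stain your existing sections for mouse IgG or fibrinogen in far red. Halos there would show focal leakage that your dextran method is losing, whereas diffuse staining above a normal brain would suggest widespread leak.

Next week, give one mouse lysine-fixable 70 kDa tetramethylrhodamine or Texas Red dextran, about 100 µL at 10 mg/mL, for fifteen minutes. Perfuse briefly with PBS, then with 4% PFA, postfix for four to six hours, and cryoprotect as usual. Image some sections before staining, using the choroid plexus to confirm delivery. Look at this brain before using the second mouse, and request a control-vector animal now for the same protocol.

If there are no halos around confirmed lesions, try fixable 10 kDa for five minutes in the second mouse, since the leak may be size selective. If that also fails, perivascular IgG is a workable readout.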